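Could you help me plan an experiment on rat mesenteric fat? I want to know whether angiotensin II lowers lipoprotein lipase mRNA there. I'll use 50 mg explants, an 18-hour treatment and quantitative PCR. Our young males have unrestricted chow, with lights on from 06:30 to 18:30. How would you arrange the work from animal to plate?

You have specified the culture closely, but left open the donor's circumstances at collection. Cells can hold a physiological state long after its cause has gone. Acinetobacter bacteria from unshaken starters, for example, make more biofilm than shaken ones diluted to equal density, probably because accumulated signals prime them.

Your starter culture is effectively the rat. Catch it at an unfavourable hour and you might wrongly report that this depot ignores the hormone.

In perirenal fat, a small body of evidence says that keeping rats fed isn't enough. Suppression appears with collection 6 or 12 hours after lights-on, but not at lights-on or mid-dark, probably because the signalling protein phospholipase C β4 fluctuates. Mesenteric fat may differ, so pilot 06:30 against 12:30, leaving chow available throughout. Split each rat's tissue between vehicle and 1 µM hormone, and include its perirenal fat separately, which should respond at 12:30. Compare treated-minus-vehicle differences between times, and use 12:30 unless the pilot argues otherwise.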